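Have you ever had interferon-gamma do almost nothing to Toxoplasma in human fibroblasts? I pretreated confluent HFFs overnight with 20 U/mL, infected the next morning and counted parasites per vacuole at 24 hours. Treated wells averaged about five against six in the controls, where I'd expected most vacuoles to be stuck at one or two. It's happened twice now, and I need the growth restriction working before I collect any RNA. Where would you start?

I'd start with a higher dose and longer pretreatment, because 20 U/mL overnight is on the light side. Restriction in HFFs depends substantially on IDO1 depleting tryptophan, which takes time. Try 20, 100 and 300 U/mL for 24 and 48 hours, keeping the cytokine present throughout infection.

Just as important is whether you change the medium when you infect. Fresh medium restores the tryptophan the cells have spent all night removing, so add washed parasites in a tiny volume directly to the existing medium. DMEM contains about 80 µM tryptophan against 25 µM in RPMI, so a modest volume or a switch to RPMI helps too.

Next I'd suspect the cytokine. Check that it is human, since mouse interferon-gamma won't work on HFFs, and check the conversion from mass to units for your lot. Dilute stocks lose activity, particularly after repeated thawing, so compare yours with a fresh vial, aliquoted with 0.1% BSA and stored at minus 80 °C.

You can separate these possibilities with a few uninfected wells alongside the titration. Measure phospho-STAT1 at 30 minutes and IDO1 at 24 hours. No phospho-STAT1 points to inactive cytokine or unresponsive cells, while weak IDO1 suggests too little stimulation. Strong IDO1 without restriction suggests that too much tryptophan remains. If fresh cytokine at a high dose still fails, try lower passage HFFs or another donor, as both the strength and mechanism of restriction vary. If you're using RH, a type II strain such as Pru or ME49 is also worth comparing.

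Keep the MOI around 0.5 to 1, and count at least 100 vacuoles per well. Record vacuoles per field too, because interferon can cause host cell death and early egress, which vacuole size alone misses. Once restriction works, include wells given an extra 1 mM tryptophan at infection. The degree of rescue tells you how much is due to starvation, and makes a useful comparison for your RNA experiment.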